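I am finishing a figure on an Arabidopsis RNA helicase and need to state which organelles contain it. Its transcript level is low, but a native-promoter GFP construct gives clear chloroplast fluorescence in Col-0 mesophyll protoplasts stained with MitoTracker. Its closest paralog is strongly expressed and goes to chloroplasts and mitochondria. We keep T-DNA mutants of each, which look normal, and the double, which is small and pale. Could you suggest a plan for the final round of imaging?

Your final round needs a second genetic background. Col-0 images can undercount compartments, because a weakly expressed protein may stay undetectable in one organelle while an abundant paralog is present. That can remain true with the laser high enough to saturate the chloroplasts. Since only your double mutant is sick, mitochondria deserve a direct test.

First, verify that the paralog's T-DNA line is a homozygous null. Work with this single mutant, as the pale double would bring complications of its own.

Second, transfect the native-promoter construct into that line and Col-0 in parallel. This is the central experiment, since the construct is the same and only the background differs.

Third, transfect Col-0 with a UBIQUITIN10-driven fusion to learn whether making more protein brings another location into view.

Fourth, prepare controls. Tagged paralog shows that you can detect mitochondrial labeling, and MitoTracker-only cells from each genotype define background.

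Fifth, image at about 24 hours with shared settings chosen for faint mitochondria. Judge colocalization slice by slice, since a projection can manufacture overlap. Repeat with fresh preparations and note the proportion of positive cells in each.

If mitochondria light up in the knockout and under UBIQUITIN10, you have support for dual targeting. If they do so only under UBIQUITIN10, mistargeting remains plausible. Check by RT-qPCR whether the helicase transcript rises in the knockout, and seek independent evidence from wild-type organelle proteomes or compartment-specific complementation. Stable native-promoter plants may be too dim to exclude a location.

In the legend, say which conditions revealed each organelle, and avoid inferring the size of the wild-type pool from the mutant. Do not attribute a difference to competition for import, because the mechanism is unknown. Support for this strategy is qualitative and limited to one paralog pair, so test whether restoring the paralog reverses any change you see.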